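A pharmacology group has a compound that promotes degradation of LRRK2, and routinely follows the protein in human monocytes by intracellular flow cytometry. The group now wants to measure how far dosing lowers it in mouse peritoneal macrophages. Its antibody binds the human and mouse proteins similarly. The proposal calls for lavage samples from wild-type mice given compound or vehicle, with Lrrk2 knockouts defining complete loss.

Question 1. Why might this design miss an effective compound?

Answer: Cultured macrophages from mice have only around one-fifth of the LRRK2 found in those from people. Vehicle samples may already sit at knockout background, leaving no visible room for a decrease. Replacing the antibody may achieve nothing, because the target remains scarce.

Question 2. What should the group do instead?

Answer: It should dose BAC transgenics that overexpress normal mouse Lrrk2 from its own promoter (JAX 012466), giving macrophages a roughly human starting level. Knockouts belong in every staining run. Specific signal equals the transgenic macrophage median minus the matching knockout median, and the fraction remaining equals treated specific signal divided by vehicle specific signal.

Question 3. What must be checked and disclosed?

Answer: Support for the approach is narrow, and lavage cells may differ from cultured ones. Before dosing, the group should titrate on spleen, confirm separation in lavage, and test a few nontransgenic littermates for endogenous signal. It must disclose overexpression, which could affect the response. Loss of native protein is better assessed by immunoblotting sorted macrophages.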